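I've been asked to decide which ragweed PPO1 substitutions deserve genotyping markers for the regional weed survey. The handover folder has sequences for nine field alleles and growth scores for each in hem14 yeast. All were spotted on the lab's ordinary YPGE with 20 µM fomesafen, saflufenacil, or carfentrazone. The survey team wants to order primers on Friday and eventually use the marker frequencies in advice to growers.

A marker is only as good as the resistance call behind it, so I first need the scores for the susceptible allele. If it grew too, these plates cannot separate resistant alleles from harmless variation.

That seems quite possible. Stopping yeast can take a few hundred times the concentration that half inhibits purified PPO, and a single medium is unlikely to suit all three compounds. Saflufenacil works better in strong acidity, and carfentrazone works better near neutrality.

Wherever the reference survived, I'll request doubling doses at both pH 3 and pH 6. My first guesses are pH 3 with 500 µM for saflufenacil and pH 6 with 100 µM for carfentrazone, though these rest on limited, qualitative evidence. Once the reference is almost fully suppressed, we can rescore the alleles in about four biological replicates against controls matched for pH and DMSO.

Fomesafen can leave yeast growing even at 500 µM, whatever the pH. If it does, I'll mark those calls as undetermined and ask for plant tests. The primers can wait.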